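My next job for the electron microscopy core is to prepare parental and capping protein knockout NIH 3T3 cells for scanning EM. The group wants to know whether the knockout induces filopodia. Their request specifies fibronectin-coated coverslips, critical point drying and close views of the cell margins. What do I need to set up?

I need a second set of coverslips, left bare. On fibronectin these knockouts build extra stress fibers and adhesions instead of filopodia, and no amount of resolution will show structures that never formed. On plain glass they make lots of them.

So both lines go on both surfaces, in the same serum for the same time. I must exchange solutions slowly, because the knockouts cling poorly to glass. I will compare genotypes within each surface and send no negative report before examining the glass pair.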